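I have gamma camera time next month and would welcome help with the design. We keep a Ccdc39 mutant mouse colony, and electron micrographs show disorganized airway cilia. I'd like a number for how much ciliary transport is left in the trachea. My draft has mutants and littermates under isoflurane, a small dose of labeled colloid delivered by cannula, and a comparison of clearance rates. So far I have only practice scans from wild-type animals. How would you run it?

The change that matters most is to euthanize the mice just before giving tracer. An anesthetized mouse still exhales, and that airflow can move tracer at around 80% of the normal rate with completely immotile cilia. Just after death, healthy cilia keep clearing, whereas clearance without working cilia essentially stops. Subtracting a live immotile baseline won't substitute, since airflow contributes heavily in those animals and only slightly in controls.

Run a pilot first, because the support comes mainly from one laboratory and others have had mixed results. Euthanized wild types should clear nearly as fast as in your practice scans, on the order of 10% per minute depending on the site. If they are far slower, look for chilling, delay or cannula injury. Euthanized mice from a known immotile line should barely clear. Size the main experiment from the pilot's variance, allowing for a nearly total deficit if your cilia are fully immotile.

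Then treat every animal as follows.

1. Overdose with ketamine/xylazine, leaving the airways undamaged. Confirm death and continue immediately, keeping the interval consistent.
2. Hold the body flat and at 37°C until the scan ends.
3. Insert radioactive alignment markers under the skin.
4. Slowly release about 150 nL of technetium-99m sulfur colloid, roughly 10 µCi, near the bifurcation.
5. Begin acquiring within about 30 seconds and continue for 15 minutes, with the stomach outside the field.
6. Compute percent cleared as 100 × (1 − counts left/initial counts). Fit the fast opening phase, typically five minutes, checking that window against your controls.
7. Report 100 × mutant slope/littermate slope.

That number describes the large airways and may not scale directly with partial ciliary function. If total clearance also interests you, add a separate live group with fixed posture and anesthetic, and log breathing rates. Deep isoflurane slows breathing, which can alter the apparent deficit even when both genotypes receive it.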